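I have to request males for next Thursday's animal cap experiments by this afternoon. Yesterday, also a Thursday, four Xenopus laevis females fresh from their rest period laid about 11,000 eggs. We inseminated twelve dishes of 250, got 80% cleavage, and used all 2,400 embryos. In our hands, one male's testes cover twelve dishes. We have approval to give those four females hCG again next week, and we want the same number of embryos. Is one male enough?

Request two, because you should prepare about nineteen dishes.

Your sperm requirement depends on how many eggs you must inseminate per embryo. Females induced again after seven days generally produce a full-sized clutch, so egg supply should be ample. However, it is prudent to assume that cleavage will be only about two-thirds as good.

Take 0.65 × 80%, which gives 52%. Dividing 2,400 by 0.52 gives roughly 4,600 eggs, or nineteen dishes. Copying yesterday's twelve would leave you with around 1,560 embryos. Two males cover twenty-four dishes, so hold the leftover testis cold, inspect cleavage as soon as it begins, and use the remaining five dishes if necessary. Don't mix the mothers' eggs, as one bad clutch is easier to replace when you can identify it.

This decline is not firmly established, and applying it to a rate as high as yours is an extrapolation. Track the ratio between your two weeks over several cycles, with rested females sharing that day's sperm, and base future requests on that. These four then need three months off.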